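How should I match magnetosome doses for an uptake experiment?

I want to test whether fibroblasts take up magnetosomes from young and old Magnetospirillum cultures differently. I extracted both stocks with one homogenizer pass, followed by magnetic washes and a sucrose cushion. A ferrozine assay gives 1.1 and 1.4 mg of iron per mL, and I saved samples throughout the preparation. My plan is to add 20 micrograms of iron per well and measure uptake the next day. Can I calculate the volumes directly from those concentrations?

First count the bacteria in each stock's samples from before and after homogenization, using a permeant DNA stain. The after-to-before ratio, adjusted for dilution, is the unlysed fraction u.

You need it because unbroken bacteria can stay with the product through magnetic washes and a 60% sucrose cushion. As little as 25–45% of their iron is magnetite, so a badly lysed stock can look stronger while delivering fewer free particles. You could mistake that dosing error for an effect of culture age.

Estimate each stock's fractional overstatement as k × u / [f × (1 − u)]. Vary k, the recovery of bacteria relative to free magnetosomes, from 0 to 1. Vary f, magnetite's share of bacterial iron, from 0.25 to 0.45, separately for each culture. Equal recovery at 90% lysis gives an excess near 25–45%.

Do not adjust doses with that figure, since it has not been validated as a correction. Survey plenty of low-magnification electron microscopy fields instead. If bacteria appear, disrupt and purify both stocks again. Once they are cell-free, repeat the ferrozine assay and calculate your 20 microgram doses.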